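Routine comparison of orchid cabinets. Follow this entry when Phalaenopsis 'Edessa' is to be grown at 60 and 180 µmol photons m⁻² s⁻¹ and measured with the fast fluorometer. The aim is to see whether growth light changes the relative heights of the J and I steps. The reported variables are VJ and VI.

1. Check the endpoints. Excitation sharing between photosystem II units matters when light treatments are compared on fluxes per reaction centre, whose standard equations assume none. VJ and VI come directly from the trace without that assumption.
2. Dark-adapt leaves of matching age, so that centres start open and the samples are comparable.
3. Calculate VJ = (FJ − F0)/(Fm − F0) and VI = (FI − F0)/(Fm − F0) from the initial, 2 ms, 30 ms and maximum readings, which puts all traces on one scale.
4. Compare the treatments with your usual test and report the values as they are.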